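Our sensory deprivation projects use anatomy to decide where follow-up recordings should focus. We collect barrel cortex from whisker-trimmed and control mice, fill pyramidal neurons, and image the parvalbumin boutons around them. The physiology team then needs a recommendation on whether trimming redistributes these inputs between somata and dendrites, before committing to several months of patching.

Base the recommendation on receptor-confirmed synapses, with detection measured per compartment in both groups. Gephyrin scoring overlooks up to about a third of somatic parvalbumin synapses, versus roughly a tenth on dendrites, and a change in scaffold abundance could masquerade as redistribution.

1. Label VGAT and GABA-A receptor α1, because proximity alone overcounts.
2. Accept touching, VGAT-positive parvalbumin boutons whose edges come within 0.15 µm of the cell's surface α1 in 3D. Retain gephyrin-negative ones, since excluding them penalizes the soma.
3. Repeat across background-based thresholds to test stability, and with the receptor image translated to estimate coincidences.
4. Determine what share of independently identified synapses passes, preferably using electron microscopy, for each compartment and treatment. The gephyrin estimates are tentative and α1 coverage is unproven, so borrowed rates are unsafe.
5. Remove coincidences and divide by the matching share, which makes the counts comparable.
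6. Send the team each cell's total and confirmed contacts by compartment as well. If these support different conclusions, examine labeling before scheduling recordings.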